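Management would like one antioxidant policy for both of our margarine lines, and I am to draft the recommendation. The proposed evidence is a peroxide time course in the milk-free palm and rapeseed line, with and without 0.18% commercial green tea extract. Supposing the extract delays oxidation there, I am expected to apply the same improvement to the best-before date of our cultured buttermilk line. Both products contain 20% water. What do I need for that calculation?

I need to know what the improvement is made of before I transfer it. In milk-free margarine of this type, a commercial green tea extract near 0.2% brings the water phase down from almost pH 8 to a little over 4. Thinking of the powder as catechins, with a first pKa of 8–9, would have hidden that from me. The proposed pair would then measure antioxidant and acidification together.

The buttermilk line is already sour and has its own buffering, so I can't assume it undergoes the same change. Acid stabilizes catechins and generally dissolves more iron and copper, but how much of the extract's benefit depends on it is unsettled. I have no correction factor to apply.

I'll start with the specification for our lot. Our dose is 1.8 g in 0.2 L of water, so I'll dissolve 9 g/L in the milk-free water phase and separately in the buttermilk phase, and measure each against its untreated counterpart. Those readings will be my targets, whatever the source of the acid.

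For the milk-free trial, I'll add an extract-free batch adjusted to the extract batch's pH. Comparing it with the ordinary blank gives the effect of acid alone, and comparing it with the extract batch gives the protection at equal pH.

To record pH in the finished products, I'll fill a 0.25 L beaker with each, blanks included, and give them two hours at 80 °C. Then I'll pipette off the water, let it reach room temperature, and read it with a glass electrode calibrated at 4.01 and 7.

My recommendation will be to leave the buttermilk date where it is for now, put that line into the same storage run with its own extract batch and pH-matched control, and calculate its new date from its own curves.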